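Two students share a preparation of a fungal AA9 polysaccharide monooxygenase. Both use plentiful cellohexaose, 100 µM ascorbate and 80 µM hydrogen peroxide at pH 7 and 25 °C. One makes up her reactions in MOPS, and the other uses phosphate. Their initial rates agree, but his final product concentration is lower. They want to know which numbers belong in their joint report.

Question 1. Do matching initial rates show that the buffers are interchangeable?

They do not. Phosphate can slow copper reduction about tenfold in certain LPMOs. One reduction supports around twenty cleavages, so the delay stays hidden until re-reduction becomes limiting. The students should vary ascorbate over 25–800 µM and, separately, lower the substrate. A widening difference suggests limiting reduction. That expectation is inferred from inhibition by cyanide, so they should confirm it by anaerobic stopped-flow fluorescence if possible.

Question 2. How can they explain the missing product?

Phosphate may have accelerated inactivation during turnover. They should follow peroxide to the end of each reaction. If consumption stops while some remains, they should add fresh enzyme, and resumed consumption indicates that the first portion died.

Question 3. Can they convert his results to hers with one factor?

No, because a factor that repaired the yields would distort rates that already agree. They should give initial rate, total turnover and reduction behavior separately for each named buffer. Their findings will apply to this enzyme, since sensitivity varies.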